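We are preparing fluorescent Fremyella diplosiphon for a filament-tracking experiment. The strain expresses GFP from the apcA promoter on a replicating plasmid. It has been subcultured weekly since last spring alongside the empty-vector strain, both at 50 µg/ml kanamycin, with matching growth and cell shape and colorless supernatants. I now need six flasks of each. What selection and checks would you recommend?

Stay with 50 µg/ml kanamycin for all twelve flasks.

A much lower dose is called for when a plasmid strongly expresses something the cell cannot tolerate in excess, such as a shape regulator. Heavy selection then seems to favor enough plasmid copies to kill the cells, sometimes only after a few transfers, and the workable dose can be about tenfold lower. Your strain has already spent months at full selection with normal growth and no pigment leakage. GFP is evidently harmless at this level, and cutting the antibiotic would only weaken selection for the plasmid you need.

1. Inoculate the flasks from healthy current cultures at equal starting densities, using one batch of medium.
2. Keep the light, temperature and shaking as they have been, and follow growth in your normal way.
3. Check that fluorescence is present along the filaments, using the empty-vector strain to set the background from native pigments.
4. Collect both strains at a similar growth stage and begin tracking.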